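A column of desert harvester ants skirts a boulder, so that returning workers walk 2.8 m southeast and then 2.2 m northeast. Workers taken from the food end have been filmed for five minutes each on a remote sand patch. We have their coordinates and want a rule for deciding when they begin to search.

Each track arises from directed travel followed by search. After a bent route, the directed part can contain both legs' bearings, even without pheromone or familiar views. The first turn therefore need not mark search. Nor can distance decide, since switching may come just 40–80% of the way to the bend.

That leaves direction. Divide tracks at turns exceeding 60° held for at least 20 cm, and let θ be each second segment's heading from its own start. Across n ants, r = √[(Σcos θ)² + (Σsin θ)²]/n. Independent, uniform headings largely cancel, giving an expected r² of 1/n. Hence Z = nr² averages 1 under random search, and values above about 3 indicate direction.

Retracing further predicts that the mean's 95% confidence interval overlaps northeast, 45° ± arctan(leg half-width/length). Direct homing instead predicts atan2(eastward offset, northward offset) from each turn to the nest, with the route shifted to begin at release. Check that alternative with a paired circular test.

Continue through later segments until headings scatter, remembering that small samples can mask direction. Evidence for switching is narrow, so verify it colony by colony.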